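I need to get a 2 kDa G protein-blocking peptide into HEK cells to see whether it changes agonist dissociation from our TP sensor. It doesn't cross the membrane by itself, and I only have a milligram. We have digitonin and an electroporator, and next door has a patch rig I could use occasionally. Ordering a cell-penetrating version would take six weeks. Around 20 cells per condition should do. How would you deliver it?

I'd use digitonin. It gives you a known peptide concentration, access to many cells at once and enough throughput for 20 cells per condition.

Start with 10 µg/mL for three to five minutes in a potassium-based intracellular buffer, on polylysine-coated coverslips, then wash it out. Optimize with a fluorescent 3 kDa dextran before spending any peptide, and check that the sensor still responds.

Permeabilization itself can reduce agonist potency at TP five- to tenfold and may speed dissociation. This may not hold in your system, so first compare EC50 and washout with intact cells, and raise the agonist concentration if needed. Judge the peptide only against permeabilized controls.

Your milligram is about 500 nmol, enough for roughly fifty 100 µL incubations at 100 µM, or somewhat fewer allowing for peptide content. Freeze aliquots, and try 30 to 100 µM for ten minutes. Keep peptide present during agonist washout, using a local applicator because bath perfusion would exhaust it. Including a TP antagonist in the wash prevents rebinding.

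Permeabilization also removes GTP, which can trap receptors in complexes with G protein and slow dissociation. Add the peptide before agonist, and compare nucleotide-free buffer with 100 µM GTPγS as your uncoupled control. If GTPγS changes nothing, the peptide is unlikely to reveal much. Include vehicle, ideally an inactive peptide, and several coverslips over three days.

If digitonin spoils the response or makes washout too fast to resolve, use whole-cell patching with peptide in the pipette and about ten minutes for dialysis. It is slower but uses very little material. Electroporation comes last because it consumes more peptide and gives uncertain loading.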